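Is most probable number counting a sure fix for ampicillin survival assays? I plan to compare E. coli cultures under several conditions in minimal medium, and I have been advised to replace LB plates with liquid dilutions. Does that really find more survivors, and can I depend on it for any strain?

Yes, it finds more in at least one uropathogenic strain treated during exponential growth in M9-glucose. Liquid M9 recovers around 50 times as many survivors as LB agar, and imaging of regrowth supports the liquid figure. Whether your strain has that gap is something you must test.

Wash the cells and make triplicate tenfold series in 48-well plates, transferring 50 µL into 450 µL of antibiotic-free treatment medium. Keep the wells from drying. Several hours of lag plus about 28 doublings is a reasonable first incubation, after which an MPN table turns positive wells into a count. Expect about fivefold error, so small effects will be unresolved.

Plate the same samples too, before and after ampicillin, and sort out any untreated discrepancy first. Treated counts within about fivefold in every condition let you keep plates. An MPN excess of about tenfold or more, appearing only after treatment, calls for confirmation in independent cultures and MPN throughout. Start with MPN, and return to plates only when all your conditions pass.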